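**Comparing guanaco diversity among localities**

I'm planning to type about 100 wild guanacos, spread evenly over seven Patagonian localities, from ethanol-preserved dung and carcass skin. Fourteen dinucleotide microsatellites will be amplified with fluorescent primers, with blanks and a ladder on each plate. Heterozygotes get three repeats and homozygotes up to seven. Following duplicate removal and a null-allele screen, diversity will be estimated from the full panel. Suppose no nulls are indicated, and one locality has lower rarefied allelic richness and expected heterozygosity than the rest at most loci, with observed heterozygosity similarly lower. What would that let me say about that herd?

The straightforward reading is that this herd has less neutral genetic diversity than the other six. Rarefaction accounts for differences in sample size, and a reduction at most loci is hard to blame on one odd marker.

You might wonder whether keeping the full panel, without excluding loci that depart from Hardy-Weinberg proportions, could create the pattern. For that to happen, genotyping faults would have to hide alleles at many loci, mainly in this one locality. Dropout and null alleles generally depress observed heterozygosity more than expected heterozygosity, whereas yours fall together. Your repeats also make dropout and false alleles unlikely to survive into the final genotypes, and the screen indicates no nulls. Any peculiarity of a marker would largely be shared across localities, so removing a locus or two would not erase a difference seen across most of the panel.

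The straightforward reading holds. You can report that the herd is less diverse at these microsatellites, with no evident heterozygote deficit to suggest mating between relatives beyond chance. With about 14 animals per locality, give the size of the difference with a confidence interval across loci and a comparison paired by locus. The pattern is consistent with stronger drift through smaller effective size, isolation or a past founder event or bottleneck, although these measures alone do not tell you which occurred or when.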